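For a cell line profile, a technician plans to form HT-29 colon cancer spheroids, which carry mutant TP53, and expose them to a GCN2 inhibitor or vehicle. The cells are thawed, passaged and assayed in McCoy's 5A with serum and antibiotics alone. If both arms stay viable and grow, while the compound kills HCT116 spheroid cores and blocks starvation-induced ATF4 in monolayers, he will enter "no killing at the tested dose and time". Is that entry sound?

Reading a negative from one medium can mislead when that medium contains Y-27632, which abolishes core killing by the GCN2 inhibitor TAP20 in patient colon cancer spheres. Labs' results differ, so users of that supplement should check their spheres with and without it. These HT-29 cells never encounter it, so it cannot be hiding anything. Growing vehicle spheroids, ATF4 blockade and dying HCT116 cores would support the negative, which also fits the need for functional TP53 in colon cancer lines. He should make the entry as planned.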